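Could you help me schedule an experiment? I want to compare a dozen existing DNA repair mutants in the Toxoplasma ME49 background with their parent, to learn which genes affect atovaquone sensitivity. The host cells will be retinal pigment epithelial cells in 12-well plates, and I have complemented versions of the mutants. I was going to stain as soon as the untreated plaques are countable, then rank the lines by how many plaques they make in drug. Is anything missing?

Give the treated plates more time than the controls. In fibroblasts with atovaquone, an RH-derived TgMSH1 mutant and its parent both lack plaques at days 5–7, but by day 12 the mutant shows about four times the parent's survival. Your background and host cells differ, so treat a similar delay as something to expect and check with the parent and a few mutants first.

1. As a starting setup, add 500 parasites per well to confluent cells and allow 4–5 hours for invasion.
2. Change to 1.5, 2.0, 2.5 or 3 μM atovaquone or matched solvent, and leave it on. Put solvent wells on separate plates so that you can fix them before plaques risk merging.
3. On days 5–7, examine spare treated wells at high magnification. A well without plaques can contain clusters of healthy vacuoles.
4. If treated wells are blank, fix all lines together at about day 12. Keep a spare plate longer if your controls are themselves slow.
5. Use 100% methanol and crystal violet, calculate 100 × plaques in drug / plaques in solvent, and report both fixation times.
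6. Call a mutant tolerant only if it exceeds the parent, since a sensitive parent can also form late plaques. Test the gene's contribution with the complemented line, and retest survivors from an unfixed well in case resistant variants were selected.

I would lean towards slow replication as the source of any late plaques. To test that, compare a single dose with regularly refreshed drug, including a control refed with equally aged drug medium. Plaques that appeared only without fresh drug would persuade me that the parasites were regrowing after it decayed.

If the pilot gives prompt plaques in drug, keep your usual endpoint. Otherwise, commit the full dozen only once you have confirmed a later day on which treated plaques can be counted.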